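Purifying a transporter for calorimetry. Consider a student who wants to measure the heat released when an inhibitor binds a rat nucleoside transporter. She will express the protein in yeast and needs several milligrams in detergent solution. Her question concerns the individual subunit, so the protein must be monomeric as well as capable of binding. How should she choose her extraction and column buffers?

The usual first attempt is to take an efficient detergent, such as Fos-choline-14, and accept a clean monomer peak as success. Yet human melatonin receptor MT1 from Pichia is monomeric in that detergent and does not bind ligand. Adding 0.1% CHAPS gives monomers that do bind, while adding much more gives oligomers or aggregates. The gentler detergent is thus best tried sparingly.

A recipe for a receptor is only a starting point for a transporter, so the student should compare three small portions of one membrane batch. Her main candidate is extracted with 0.25% Fos-choline-14 and 0.1% CHAPS and purified in 0.1% of each. The other two keep those Fos-choline-14 levels, one omitting CHAPS and one using 1% for extraction and 0.5% for purification. All buffers contain cholesteryl hemisuccinate at about a tenth of the detergent weight.

She then runs size exclusion and measures inhibitor binding in each monomer fraction, turning to other detergents only if all three fail. She should make her milligrams in the condition that delivers the most active monomer.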